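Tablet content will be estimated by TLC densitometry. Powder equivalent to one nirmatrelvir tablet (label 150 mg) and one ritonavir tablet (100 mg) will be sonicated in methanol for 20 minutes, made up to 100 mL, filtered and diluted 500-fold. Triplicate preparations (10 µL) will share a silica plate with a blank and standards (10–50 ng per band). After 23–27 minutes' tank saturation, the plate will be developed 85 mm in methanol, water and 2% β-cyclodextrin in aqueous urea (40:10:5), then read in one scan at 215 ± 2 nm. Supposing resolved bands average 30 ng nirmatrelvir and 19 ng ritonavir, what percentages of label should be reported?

I'll start with what label content would put on the plate. Nirmatrelvir at 150 mg in 100 mL, diluted 500-fold, is 3 ng/µL, so 10 µL delivers 30 ng. Ritonavir likewise gives 20 ng. Both sit comfortably within the standards.

If my answer proved wrong despite a clean blank and good calibration, where would I look? Two minutes' difference in saturation could shift migration slightly, and 2 nm could change absorbance noticeably near 215 nm. But samples and standards share one development and one scan, so those changes apply to both. Even a 5% bias would require them to respond differently, and with resolved bands of the same compounds I see no reason they would.

The step the standards can't see is extraction. Drug left in the powder or on the filter would lower all three preparations together, and a 5% loss would account for the ritonavir shortfall. Still, both drugs dissolve readily in methanol at 1–1.5 mg/mL, and 20 minutes' sonication of powdered tablets should be ample. A substantial loss seems unlikely, and a difference of 1 ng is close to ordinary densitometric scatter, so I have no grounds for a correction.

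I would report nirmatrelvir at 100% of label (150 mg per tablet) and ritonavir at 95% (95 mg per tablet).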